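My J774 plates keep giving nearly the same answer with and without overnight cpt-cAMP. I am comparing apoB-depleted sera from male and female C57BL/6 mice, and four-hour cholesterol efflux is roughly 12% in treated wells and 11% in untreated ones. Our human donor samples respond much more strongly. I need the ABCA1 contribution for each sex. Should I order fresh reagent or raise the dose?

Keep your reagent and dose for now. A gap of about 1 percentage point is what you should anticipate from mouse serum, and anything from 0 to 2 is unsurprising. Your donor samples set an expectation that may be severalfold too high.

Evidence for that range is narrow, so verify your cells with lipid-free apoA-I, whose efflux should multiply with cAMP. If it does, accept the small gap. Take blank-corrected treated minus untreated efflux for each animal, retain negative values, and compare the sexes using animals as replicates.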